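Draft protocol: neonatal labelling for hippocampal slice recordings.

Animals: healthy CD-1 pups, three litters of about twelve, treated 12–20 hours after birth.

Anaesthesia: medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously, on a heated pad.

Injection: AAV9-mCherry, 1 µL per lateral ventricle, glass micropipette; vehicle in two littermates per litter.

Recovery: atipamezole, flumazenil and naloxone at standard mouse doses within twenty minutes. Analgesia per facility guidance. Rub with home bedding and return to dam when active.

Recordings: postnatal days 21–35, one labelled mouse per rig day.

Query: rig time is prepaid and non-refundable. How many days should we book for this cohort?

What does the arithmetic give? About 36 pups, less six vehicle controls, leaves 30 for labelling. But days 21 to 35 span only fifteen days. If the litters are born together, that caps the booking at fifteen. Staggered births could allow more, provided the pups survive.

Is labelling the weak point? Probably not. Ventricular AAV9 at this age usually reaches the hippocampus, and three weeks allows good expression. The volume is ordinary. CD-1 dams are generally good mothers, and home bedding reduces rejection.

What about the anaesthetic? These are adult mouse doses, given to pups less than a day old. Their liver metabolism, kidney function and breathing control are immature. All three drugs can contribute to respiratory depression, and I'd expect slow clearance. Doesn't reversal solve that? Not reliably. The antagonists block receptors without removing the drugs, and naloxone and flumazenil are short acting. A pup could look active, return to the dam, and become sedated again. It might then cool, stop suckling or stop breathing. The heated pad doesn't cover those hours, and a newborn has little reserve.

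Would the vehicle pups reveal this? They get the same anaesthetic, so they would share any losses. With one protocol for all three litters, most of the cohort could be lost together. I can't give a mortality figure, and this is an inference. Still, I think the risk is too large to prepay against.

Must you commit before knowing? Deaths of this kind should show within a few days, well before recordings begin.

So I'd book no days yet. I'd ask your vet to replace the injectable mixture with brief isoflurane, and confirm feeding and survival in the first litter before treating the others. At about day seven, book one day per thriving injected pup that fits the age window. For litters born together, that means at most fifteen days, or about eleven if you work only weekdays.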